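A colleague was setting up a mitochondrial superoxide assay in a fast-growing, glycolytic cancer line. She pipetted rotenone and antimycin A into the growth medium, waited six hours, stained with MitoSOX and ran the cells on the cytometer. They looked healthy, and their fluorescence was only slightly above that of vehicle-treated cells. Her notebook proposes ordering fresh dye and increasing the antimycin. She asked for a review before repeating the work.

The first thing to change is the treatment medium. With glucose available, glycolytic cells may respond weakly even to 100 µM antimycin, so good reagents can look faulty. The likely, unproven reason is that glucose maintains ATP and antioxidant capacity. A strong signal can require respiratory inhibition and glucose withdrawal at the same time.

Experience across laboratories is mixed, so her repeat should have four arms: vehicle and inhibitors, each with and without glucose. She should keep glutamine and cystine normal and use dialyzed serum, since 10% ordinary serum contributes about 0.5 mM glucose.

After two warm PBS rinses, the inhibitor arms receive 0.5 µM rotenone and 100 µM antimycin A for 4–6 hours. She should then stain with 5 µM MitoSOX for 30 minutes, avoiding standard HBSS because it contains glucose, wash, and promptly compare live-cell medians. If 1–10 µM antimycin also works, she should use less.

A viability dye matters here. Cells rich in SLC7A11 can die within this starvation window and may need a shorter exposure.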